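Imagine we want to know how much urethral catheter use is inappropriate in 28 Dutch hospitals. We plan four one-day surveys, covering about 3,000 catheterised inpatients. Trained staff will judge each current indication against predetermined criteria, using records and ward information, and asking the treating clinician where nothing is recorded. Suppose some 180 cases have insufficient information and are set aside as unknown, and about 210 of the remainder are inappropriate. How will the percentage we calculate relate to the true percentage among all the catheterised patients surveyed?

Your measure responds to whether an acceptable indication can be established from the records, the ward or the clinician. You would calculate 210 out of 2,820, or about 7.4%, and applying that to everyone assumes that the 180 unknown cases resemble the rest.

They may well not, because a catheter that nobody can explain is more likely to be one that nobody needs. However, they make up only 6% of the sample, which limits what they can hide. If none were inappropriate, the overall figure would be 210 out of 3,000, or 7.0%. If all were, it would be 390 out of 3,000, or 13.0%. Twice the rate of the classified cases would give 7.9%, and half being inappropriate would give 10%. For inappropriate use to be widespread, say one catheter in four, you would need 750 cases, which the unknowns cannot come close to supplying.

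The same reassuring signal could also come from a clinician supplying a plausible reason after the event. Those cases would sit outside the bounds I have just given. But trained assessors are judging the current indication against fixed criteria, and asking the clinician also prevents justified but undocumented catheters from being counted as inappropriate. It would take hundreds of wrongly accepted indications to change the overall picture, and nothing you describe suggests that.

Your 7.4% should therefore be a reasonable approximation to the true percentage, probably a little low, by roughly one to three percentage points. Report it as the rate among assessable patients, together with the 180 unknowns and the 7.0% to 13.0% range for all those surveyed. The exclusion could matter against a strict target such as 10%, but even in the worst case about 87% of catheters meet your criteria.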